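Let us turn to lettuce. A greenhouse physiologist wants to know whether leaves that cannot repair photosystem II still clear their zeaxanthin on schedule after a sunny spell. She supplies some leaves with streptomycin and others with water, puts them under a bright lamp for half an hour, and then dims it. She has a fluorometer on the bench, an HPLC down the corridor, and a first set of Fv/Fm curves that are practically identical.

Most of us would first reason from those curves: the damage is equal, the epoxidase gene is in the nucleus, and so the pigments must be keeping pace. But streptomycin can hold zeaxanthin in a leaf that shows no additional photoinhibition. It does not appear to inhibit the enzyme directly. One unproven explanation is that the enzyme slows when repair is blocked.

So she has to walk down the corridor. She should freeze tissue from both groups before the lamp, when it is dimmed, and at intervals over four hours at 10–20 µmol photons m⁻² s⁻¹. Keep that little bit of light, because the epoxidase needs it for full activity.

For each extract, add zeaxanthin to half the antheraxanthin, divide by the sum of violaxanthin, antheraxanthin and zeaxanthin, and multiply by 100. A shared peak followed by a lagging decline signals slower epoxidation.

The evidence is slim and may not extend to lettuce. She can find out by replicating enough to see a ten-point gap, and by verifying that her dose stops Fv/Fm recovering from severe stress.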